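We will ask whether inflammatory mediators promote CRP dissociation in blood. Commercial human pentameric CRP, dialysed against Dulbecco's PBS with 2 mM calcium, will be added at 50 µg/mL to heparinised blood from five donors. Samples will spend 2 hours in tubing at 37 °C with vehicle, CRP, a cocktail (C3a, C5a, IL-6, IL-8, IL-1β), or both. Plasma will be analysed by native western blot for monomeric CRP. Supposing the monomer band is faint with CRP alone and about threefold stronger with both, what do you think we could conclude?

CRP is a ring of five noncovalently joined subunits that is stable in calcium-containing solution. It can dissociate after binding phosphocholine exposed on activated or damaged membranes, including those of platelets, leukocytes and their microvesicles. Heparin leaves calcium available, so this can happen in your samples. Native electrophoresis preserves the pentamer and separates it from monomer, allowing the blot to compare how much monomer each plasma contains.

Purchased CRP can contain a little monomer from purification or storage, although dialysis with calcium should keep further dissociation low. That material could account for some or all of the faint band with CRP alone. However, both CRP arms receive the same amount of the same stock, so it cannot itself supply a threefold difference. A shared background would make the fold increase in newly formed monomer look smaller than it is. Likewise, any neutrophil activation by starting monomer is present in both arms, and if the cocktail amplifies its effect, the extra dissociation still depends on the cocktail. Contact with the tubing and the time at 37 °C are also matched.

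The cocktail-only arm shows what the donors' own CRP contributes. This should be small, because healthy plasma typically contains roughly 1–3 µg/mL against your added 50 µg/mL. IL-6 cannot appreciably raise it in the tubing, since that response requires the liver.

If the increase is consistent across the five donors and the bands are within the blot's linear range, you could conclude that the cocktail promotes conversion of pentameric to monomeric CRP in whole blood ex vivo, giving about three times as much detectable plasma monomer after two hours. Dissociation on activated cell membranes or microvesicles is a plausible mechanism. The finding applies to the five mediators as a mixture, and it supports your hypothesis whether the faint baseline band arose in the vial or in the blood.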